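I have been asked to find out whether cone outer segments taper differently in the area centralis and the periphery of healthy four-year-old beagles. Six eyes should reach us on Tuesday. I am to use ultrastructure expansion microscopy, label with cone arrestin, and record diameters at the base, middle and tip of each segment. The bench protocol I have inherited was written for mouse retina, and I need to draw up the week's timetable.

Taper is entirely a matter of shape, so I cannot use the mouse protocol's quarter hour in 4% paraformaldehyde. In grown dogs, that treatment gives badly damaged outer segments that balloon unevenly on expansion. A bulge halfway up a cone would go straight into my taper estimate. Checking basal body or connecting cilium width would give me no warning, since neither changes.

On Tuesday, then, the eyecups get 3 hours in 4% paraformaldehyde and move into 2% for 24 hours. On Wednesday, once that time is up, I cut 5 mm punches from both regions, lift the retina off the pigment epithelium and begin the gels with unfrozen tissue. I can still count on roughly fourfold expansion, with better preserved cones.

It would be convenient to punch on arrival and fix the pieces afterwards. But it remains an open question whether the harm comes from dissection or from gel processing, and only fixing first deals with both. I am booking the dissecting microscope for Wednesday afternoon.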